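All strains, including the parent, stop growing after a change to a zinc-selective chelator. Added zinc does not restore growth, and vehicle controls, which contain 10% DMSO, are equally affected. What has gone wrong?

The DMSO is almost certainly responsible: 10% inhibits many bacteria, and your vehicle control reproduces the effect without chelator.

1. Make a stronger stock so that final DMSO is 1% or less, ideally 0.5%, and match it across all wells. If solubility prevents this, try ethanol or a water-soluble chelator.
2. Test the parent with 0, 0.5, 1, 2 and 10% DMSO. If even low doses inhibit, use a fresh bottle. If solvent-free wells also fail, check the medium and inoculum.
3. Once the vehicle control grows normally, titrate the chelator again and repeat the zinc rescue, since the solvent has masked its real potency.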